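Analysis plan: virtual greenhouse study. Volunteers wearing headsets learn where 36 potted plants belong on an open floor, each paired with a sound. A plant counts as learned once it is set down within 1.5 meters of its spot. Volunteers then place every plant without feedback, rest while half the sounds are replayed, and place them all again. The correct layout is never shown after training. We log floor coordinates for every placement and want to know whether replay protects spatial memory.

The primary outcome will be drift, the distance between a plant's pre-rest placement (x1, y1) and its final placement (x2, y2): sqrt((x2 − x1)² + (y2 − y1)²). Distance from the final placement to the correct spot will be reported alongside it as accuracy.

Our generous tolerance lets volunteers retain slightly wrong positions, which are presumably what the sounds reactivate. A remembered position can move around the correct spot while staying equally far from it. Accuracy can therefore miss stabilization, even with baseline error as a covariate.

We will exclude baseline errors more than two standard deviations above each volunteer's mean and match cued and uncued plants on baseline error. Before separating conditions, we will confirm that mean drift is below mean final error for most volunteers. Otherwise, accuracy becomes primary.

Each volunteer's uncued minus cued mean drift will enter a test against zero, with positive values indicating stabilization. A Gaussian-plus-uniform mixture around each reference point will assess wild guessing. Because drift's sensitivity advantage remains tentative, we will also compare the two standardized effects directly.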